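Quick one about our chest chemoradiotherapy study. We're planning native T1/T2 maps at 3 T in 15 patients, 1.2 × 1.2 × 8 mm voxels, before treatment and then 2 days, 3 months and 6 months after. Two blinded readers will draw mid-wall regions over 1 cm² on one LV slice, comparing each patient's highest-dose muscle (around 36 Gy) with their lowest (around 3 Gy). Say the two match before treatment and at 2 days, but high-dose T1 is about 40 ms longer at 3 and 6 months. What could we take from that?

The obvious reading is a delayed, dose-related change in the myocardium. A 40 ms difference is roughly 3% of native T1 at 3 T, which is modest but credible if it is consistent across your 15 patients. Chemotherapy reaches both regions, so it would not readily explain the contrast by itself.

What could undo that is location. Native T1 varies around the ventricle, often by tens of milliseconds between septum and lateral wall, because of field inhomogeneity and partial volume. But such an offset would be there from the first scan, and your regions match both before treatment and at 2 days. With the same sites measured mid-wall by blinded readers, position does not explain a gap that appears at 3 months and stays.

So the first reading holds. Heavily irradiated muscle develops a tissue change by 3 months that persists at 6. If T2 stays matched, that favours early interstitial fibrosis, while a parallel T2 rise would point towards oedema or inflammation.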